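Imaging fat droplets in yeast is meant to reveal which genes help to build them. Yet cells storing only steryl esters make so few at 30°C that even losing seipin, a key assembly protein, looks mild. At 37°C the defect is plain, probably in part because there is more fat to package. In general, a component's importance is underestimated when it is given little to do.

Exercise.

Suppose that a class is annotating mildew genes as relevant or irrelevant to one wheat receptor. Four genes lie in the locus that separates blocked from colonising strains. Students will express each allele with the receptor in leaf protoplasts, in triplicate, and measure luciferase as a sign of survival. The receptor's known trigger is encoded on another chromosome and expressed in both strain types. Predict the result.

Solution. All four genes may leave the signal unchanged. Like the cool yeast culture, these wells impose no workload, since a protein that opposes immune activation has nothing to oppose. Here the load must come from the trigger, and warming would not supply it. The class could therefore label the decisive gene irrelevant.

A locus governing strain-specific recognition can encode a suppressor, while the trigger escapes mapping because every strain has it. Keep the pairs, but also measure receptor alone (B), receptor plus trigger (D), and receptor plus trigger plus each allele (S). Fix the trigger dose, fill omissions with neutral DNA, and check toxicity without receptor. Calculate rescue as (S − D)/(B − D) within each preparation. Annotate a gene as the likely suppressor if its colonising allele rescues, its other allele does not, and neither changes the baseline.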